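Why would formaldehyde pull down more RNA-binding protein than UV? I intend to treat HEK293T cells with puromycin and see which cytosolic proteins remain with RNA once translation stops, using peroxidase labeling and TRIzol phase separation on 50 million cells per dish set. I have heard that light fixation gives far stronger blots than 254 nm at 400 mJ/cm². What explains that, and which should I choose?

The difference is real in HEK293T cells, but nobody has pinned down its cause. UV may link a smaller share of bound protein, or formaldehyde may also catch partners through protein–protein links. With both, recovery needs RNase and histone H3 and actin stay unenriched. Since indirect partners could need RNase too, formaldehyde alone cannot demonstrate direct binding. Screen both conditions with 0.1% formaldehyde (10 minutes, room temperature, after labeling), followed by 125 mM glycine (5 minutes). Save UV, with an uncrosslinked control, for confirming the puromycin-responsive proteins you care about most.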